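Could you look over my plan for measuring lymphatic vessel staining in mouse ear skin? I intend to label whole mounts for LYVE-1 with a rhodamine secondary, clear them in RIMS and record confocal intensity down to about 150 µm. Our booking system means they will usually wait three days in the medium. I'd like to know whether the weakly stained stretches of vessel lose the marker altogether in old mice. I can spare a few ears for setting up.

A quick pass could score a vessel as negative when it still carries label. RIMS reduces rhodamine fluorescence, and your weak stretches have the least to spare. Settle the medium first.

1. Prepare OPTIClear as an alternative. Dissolve 20% N-methylglucamine, 25% 2,2′-thiodiethanol and 32% iohexol, each w/v, in water, and adjust to pH 7–8 with hydrochloric acid. The refractive index should be 1.47–1.48.
2. Stain the spare ears together and image them in buffer, including some faint vessels. Save the settings.
3. Put half in RIMS and half in OPTIClear. Allow at least six hours at 37 °C, and image each in its own solution with the saved settings.
4. Measure vessel signal over adjacent background near the surface and at 150 µm, then repeat on day three. Give that last deep reading the most weight, because it represents your real experiment. Which medium is brighter in ear skin is an open question.
5. If neither is bright enough, repeat with a non-xanthene dye such as Alexa Fluor 647. I can't promise it is spared, so move to an iodine-free medium if that fails too.
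6. Store tissue in PBS. Staining fades during long storage in OPTIClear, although I can't tell you how much PBS will save.

Why would a clearing solution cost you signal? The cause is its iohexol, also sold as Histodenz. This iodinated contrast agent raises the refractive index, but it also dims xanthene dyes, the family rhodamine belongs to. A well-stained, transparent ear can therefore still look faint. OPTIClear uses less iohexol and makes up the index with other solutes. Some dimming remains, so expect to need more laser power than in buffer.

Run both age groups in OPTIClear if it improves signal over background in the faint vessels. If RIMS is adequate and does equally well, use RIMS.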